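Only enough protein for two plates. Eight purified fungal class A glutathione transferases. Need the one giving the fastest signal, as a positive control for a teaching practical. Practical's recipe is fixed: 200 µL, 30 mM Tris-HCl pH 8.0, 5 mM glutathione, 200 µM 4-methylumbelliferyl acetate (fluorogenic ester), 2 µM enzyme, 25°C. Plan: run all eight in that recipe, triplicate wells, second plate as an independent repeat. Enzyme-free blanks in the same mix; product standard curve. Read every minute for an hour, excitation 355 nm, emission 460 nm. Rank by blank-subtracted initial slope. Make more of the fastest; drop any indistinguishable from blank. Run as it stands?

The reader registers accumulated 4-methylumbelliferone, so a slope measures speed only while substrate remains and the detector is in range. Spontaneous hydrolysis and direct attack by glutathione will both release product, but the matched blanks capture that. Glutathione could lower the pH, and a contaminating esterase could contribute activity, but the aim is a fast signal in this exact recipe, so neither undermines the comparison by itself.

The enzyme-to-substrate ratio is more troubling. With 2 µM enzyme and 200 µM ester, just 100 turnovers exhaust the well. At one turnover per minute, the initial slope is easily measured. At one per second, an unremarkable rate for an enzyme, most substrate is gone in about two minutes, which could pass while the plate is being filled and loaded. These enzymes' rates are unknown, so that possibility cannot be dismissed.

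Such a well would be bright and flat from the first reading. Because the blank keeps rising, its subtracted slope could be zero or negative, and the best enzyme would be dropped as inactive. Triplicates and a second plate would faithfully repeat the error. Detector saturation could flatten the trace too, even before the substrate ran out. However, raw brightness separates these cases from inactivity, since an inactive enzyme starts near the blank, and the planned standards allow that check without extra protein.

Keep the recipe, but change the slope-only decision rule. On plate one, with the gain set so that 200 µM product is on scale, compare each well's first raw reading with the blanks and standards, and treat any bright, flat well as a leading candidate. If any appear, use plate two to start the leaders one at a time at the reader, recording every few seconds. Otherwise, repeat as planned. Make more of the enzyme that generates product soonest.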